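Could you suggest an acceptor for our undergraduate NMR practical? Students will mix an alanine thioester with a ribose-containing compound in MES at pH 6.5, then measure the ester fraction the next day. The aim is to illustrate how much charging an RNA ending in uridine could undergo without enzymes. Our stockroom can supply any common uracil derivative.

Most people would reach for UMP, which looks RNA-like but would badly understate charging. Its extra negative charge probably makes the diol harder to deprotonate. RNA's singly charged diester behaves more like plain uridine, so hand out that, unprotected, as its primary alcohol hardly reacts.

Have students combine 20 mM uridine with 200 mM free-amine thioester in 0.5–1 M MES. Their yield is the 2′-, 3′- and bis-ester share of all H1′ signal. Findings vary among laboratories, so try uridine and UMP side by side before term starts.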